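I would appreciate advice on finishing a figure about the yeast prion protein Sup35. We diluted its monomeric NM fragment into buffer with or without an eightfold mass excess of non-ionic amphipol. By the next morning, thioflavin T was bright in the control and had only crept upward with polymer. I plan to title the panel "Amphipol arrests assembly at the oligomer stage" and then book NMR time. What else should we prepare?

Prepare electron microscopy grids before committing to that title. Starting from monomer, Aβ42 can grow plenty of fibrils in this polymer while the dye barely responds. Bound polymer may obstruct the dye, though that mechanism is unproven and may not extend to Sup35.

1. Take both samples at the same time, once the control has fibrillated. Adsorb them to glow-discharged carbon grids for one minute and stain with 0.75% uranyl formate.

2. Include amphipol alone, since its roughly 5 nm particles can pass for oligomers.

3. Survey several fields per grid. Numerous fibrils in the polymer sample would rule out your title. If there are none, proceed to size exclusion chromatography and NMR to identify the soluble species.

If you find fibrils and still want oligomers, try changing the order. Form oligomers in detergent, add amphipol, and remove the detergent with adsorbent beads. This keeps Aβ42 fibril-free, provided the oligomer comes first. Image your new preparation too, because fluorescence will hardly separate success from failure.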